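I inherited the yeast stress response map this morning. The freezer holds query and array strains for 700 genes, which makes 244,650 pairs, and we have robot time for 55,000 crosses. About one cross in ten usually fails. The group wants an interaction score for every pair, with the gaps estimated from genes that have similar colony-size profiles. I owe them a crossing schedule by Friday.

My instinct is to sprinkle crosses everywhere, but usable coverage will be only 20%. To compare two genes I need partners scored with both, and I would get about 700 × 0.2² = 28. I could easily pick the wrong neighbors from so few. Giving every gene equal numbers of crosses would not raise that average.

At 60% coverage I would still scatter. At half or less, I should try a random panel crossed against everything, itself included. Setting aside 1,500 crosses, I need m(700 − m) + m(m − 1)/2 ≤ 53,500, so m is 81. Even with independent failures, two genes should share about 66 partners.

I will rank neighbors by Euclidean distance adjusted for overlap, then fit a regression on their scores. The reserved crosses will be random pairs outside the panel, used solely to check predictions, because cross-validation on panel pairs could mislead me. Genes resembling no panel member may still fare badly.

The overlap explanation is unproven, and other groups report mixed outcomes. Before Friday I will look for a similar dense map and mask it repeatedly both ways at 20% coverage.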